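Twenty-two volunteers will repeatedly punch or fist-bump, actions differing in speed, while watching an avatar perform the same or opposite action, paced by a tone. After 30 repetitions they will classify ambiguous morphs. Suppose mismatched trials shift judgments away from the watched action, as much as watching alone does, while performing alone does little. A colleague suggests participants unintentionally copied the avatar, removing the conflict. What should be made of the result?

A shift away from the watched action is the usual repulsive adaptation aftereffect. If watching alone is assigned a size of 1 and performing alone is near 0, simple addition predicts about 1 on mismatched trials, which is what is observed. At roughly one or two seconds per repetition, 30 repetitions give 30 to 60 seconds of exposure, ample for visual adaptation.

Unintentional imitation is real, and because the actions differ in speed, a participant's punch could slow somewhat while a fist-bump is watched. Such interference is typically a modest change in timing or trajectory, however, while the instructed action remains recognizable. Removing the conflict would require most of the 22 volunteers to cross over to the other action on most repetitions, despite their instructions. The tone also constrains their rhythm, though not their peak speed. More decisively, copying could only hide a motor effect that was there to be hidden. Performing alone, with no avatar to copy, already does little. Even if its effect were roughly a tenth of the visual one, complete copying would only move the expected result from about 0.9 to 1.1.

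Saturation deserves a similar comparison. If visual adaptation reaches a ceiling within 30 repetitions, a small motor contribution could be concealed. A strong opposing contribution should still pull judgments back, though, and should also appear when performing alone, where there is no visual ceiling. Neither happens.

The result is best taken at face value: the aftereffect in this task is driven mainly by the watched action, and simultaneous performance adds little. Copying is neither needed to explain it nor likely to be large enough to change it. Hand tracking could quantify any drift, but the conclusion does not hinge on that. It applies to these visual judgments and does not imply that vision overrides a strong motor signal in general.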